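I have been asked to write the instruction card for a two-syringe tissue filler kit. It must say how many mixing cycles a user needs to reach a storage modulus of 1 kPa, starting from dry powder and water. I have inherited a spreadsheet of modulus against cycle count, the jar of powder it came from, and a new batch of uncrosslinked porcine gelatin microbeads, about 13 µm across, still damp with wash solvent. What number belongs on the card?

First I must air-dry the new batch, because drying decides how quickly the beads wet and therefore how many cycles they need. High vacuum slows hydration even at room temperature. Only hydrated surfaces bond under shear, so early strokes on slow-wetting powder are probably wasted. Reading a number off the spreadsheet without knowing how that jar was dried could put the wrong count on every card.

1. I will spread the beads thinly in a ventilated place for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is stable, I will seal them without any final pumping.

2. I will put 20 µL of water on each powder, looking for absorption in about one second. A steady weight cannot tell me this.

3. I will load 400 mg of beads opposite 1.6 mL of water, exclude air, and mix at 25 °C for 100 back-and-forth cycles at one per second.

4. I will immediately read the storage modulus between parallel plates at 25 °C, 1 Hz and 0.5% strain, then repeat with fresh samples at higher counts. I expect around a hundred pascals at 100 cycles and several kilopascals at 200.

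5. If either powder wets slowly or gels weakly, I will mix three samples immediately and three after 60 minutes in water. Recovery would mean hydration was limiting, and that batch would keep the rest. Anything known to be vacuum-dried gets it by default.

Within each comparison I must fix cycle count, air and bead size. Air equal to the water volume can stiffen the gel roughly tenfold, while beads around 30 µm can soften it severalfold.

The card will give the lowest count that reliably clears 1 kPa with air-dried powder. The effect of desiccant storage is unknown, so I will repeat the droplet and resting checks on packaged kits.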